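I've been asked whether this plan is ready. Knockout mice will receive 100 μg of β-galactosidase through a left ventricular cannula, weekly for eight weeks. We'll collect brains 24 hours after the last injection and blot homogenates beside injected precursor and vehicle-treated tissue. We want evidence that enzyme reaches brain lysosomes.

One next-day endpoint makes me pause, since a short wait can turn slow into apparently absent. Horse neutrophils look feeble when their oxidative burst is recorded on a quicker species' schedule. Likewise, after a lone ventricular dose, hippocampal neurons don't stain at 24 hours but do at 48.

That error requires sampling before the enzyme has had time to arrive. Our mice will have been receiving it for seven weeks by the final injection, and with repeated dosing, mature enzyme is known to be detectable a day after the last dose.

I'll approve the plan with its 24-hour collection. I'll look for a predominant band about 20 kDa below the precursor, and report that as support for lysosomal delivery in brain tissue.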